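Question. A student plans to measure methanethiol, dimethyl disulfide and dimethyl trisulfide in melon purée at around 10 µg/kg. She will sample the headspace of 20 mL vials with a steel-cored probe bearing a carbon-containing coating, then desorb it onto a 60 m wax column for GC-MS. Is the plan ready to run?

Model answer. A reactive analyte will be held and heated on a device assumed only to carry it. Wherever a procedure can do unintended chemistry, the target dwindles and its relatives multiply. Hydrogenating a nitro group on certain morphine-like compounds in hydrochloric acid, for instance, can also chlorinate them, by an unknown route.

Here the thiol is vulnerable, and oxidation on steel is a plausible but unproven way to turn it into polysulfides. She could report too little methanethiol and too much trisulfide.

The plan therefore needs a check. Whatever their coating, steel-cored probes can miss methanethiol entirely, although laboratories' results are mixed. She should spike purée with methanethiol alone near 10 µg/kg and look for poor response and growing polysulfide peaks. Alongside the probe, she should try a thin extraction film with one glass-jacketed PDMS stir bar, a pair that can capture all three compounds. Both hang above 3 g of unstirred purée for 150 minutes at 40 °C and are desorbed together.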